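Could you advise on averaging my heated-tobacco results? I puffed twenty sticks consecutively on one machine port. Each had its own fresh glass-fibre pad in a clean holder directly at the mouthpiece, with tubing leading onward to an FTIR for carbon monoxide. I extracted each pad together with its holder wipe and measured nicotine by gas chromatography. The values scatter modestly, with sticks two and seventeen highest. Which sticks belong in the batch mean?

Use all twenty, unless your records show a fault such as a leak or an incomplete heating cycle.

Run order can matter when nicotine has to travel through shared tubing and a filter to an online analyser. Condensate builds up there and can hold nicotine back, so later sticks read low and late, and only the early ones are trustworthy. Your nicotine, however, was caught at the mouthpiece on a new pad each time, and you extracted the deposit itself. Anything coating the FTIR tubing lies downstream of that collection.

Proceed with the ordinary calculation. Check your calibration standards, blank pad and extraction recovery. For each stick, multiply the blank-corrected extract concentration by the extract volume and any dilution factor. Plot the yields in order as routine quality control, then report their mean, standard deviation and number, along with the puffing regime. The 95% confidence interval is the mean ± 2.09 × SD/√20.

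Sticks two and seventeen stay in. Keeping only the opening few would sacrifice precision without removing any bias.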